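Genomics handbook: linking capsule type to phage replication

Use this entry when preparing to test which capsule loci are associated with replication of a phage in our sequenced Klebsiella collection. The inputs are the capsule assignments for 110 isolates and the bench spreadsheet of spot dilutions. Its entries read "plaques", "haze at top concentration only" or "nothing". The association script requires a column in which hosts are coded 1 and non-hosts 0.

The usual coding gives 0 to everything without plaques, but some hazy isolates may produce progeny, and mislabelling them distorts the association.

1. Code haze-only isolates as missing, because their status is unresolved.
2. Shake exponential-phase cultures with 0.1 phage per cell for 24 hours at 37 °C, so progeny can outnumber the input.
3. Titrate cell-free starting and final samples on the propagation strain, where plaques form.
4. Code 1 for rises exceeding titration error and phage-only and isolate-only controls in two independent duplicate experiments, which guards against artefacts. Repeat borderline cases, code the rest 0, and run the script.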